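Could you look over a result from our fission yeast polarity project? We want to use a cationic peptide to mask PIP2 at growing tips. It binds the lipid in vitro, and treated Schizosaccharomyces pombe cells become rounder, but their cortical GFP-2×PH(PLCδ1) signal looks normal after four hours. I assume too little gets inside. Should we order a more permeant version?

Images like yours can arise when a tightly binding reporter keeps its share of abundant PIP2 while a compound interferes with other users of the lipid. That is the probable explanation for neomycin in budding yeast. It is only an extrapolation to your system, but test it before redesigning the peptide.

First lower PIP2 partway. Express myristoylated PI3K p110α from a regulatable fission yeast promoter, and tune induction until cortical labeling is intermediate. Severe depletion would leave nothing to measure.

Image active and kinase-dead strains with and without peptide, scoring over 100 cells per condition in three or more experiments. Calculate the untreated minus treated percentage of labeled cells for each strain. Masking predicts a bigger loss with active kinase.

Then leave out the reporter and try the weaker, soluble p110α, checking that it is harmless in your species. A tolerated peptide dose should hinder those cells more than kinase-dead cells on the same medium. If both tests agree, measure total PIP2 to check that the peptide masks the lipid without depleting it.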